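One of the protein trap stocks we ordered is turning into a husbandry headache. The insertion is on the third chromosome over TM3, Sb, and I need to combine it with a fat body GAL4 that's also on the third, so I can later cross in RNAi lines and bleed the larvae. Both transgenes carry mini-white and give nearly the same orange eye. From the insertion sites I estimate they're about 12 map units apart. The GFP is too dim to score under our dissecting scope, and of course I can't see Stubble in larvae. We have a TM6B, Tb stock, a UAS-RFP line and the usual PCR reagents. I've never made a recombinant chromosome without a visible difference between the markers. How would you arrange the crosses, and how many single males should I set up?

I'd set up about 60 single males and identify the recombinants by PCR. At 12 map units, about 6% will carry both transgenes, so expect three or four, with a 95% chance of at least one if 50 crosses take.

Cross the trap to the GAL4 and collect non-balancer virgin daughters, since recombination happens only in females. Mate these to TM6B, Tb males, keeping everything in a white mutant background. Collect sons from Tubby pupae and cross each to three balancer virgins.

Discard white-eyed sons and favor the darkest eyes among males of the same age. Two copies of mini-white usually look darker than one, so testing the darkest 15 first may finish the job.

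Once larvae appear, squash each father and run separate GFP and GAL4 PCRs, with both parental stocks as controls. His other third chromosome is the balancer, so a double positive is a recombinant. If none turns up, screen another 100, since crossovers may be rarer than estimated, particularly near the centromere.

Establish two or three independent stocks from TM6B siblings with colored eyes. Check the driver with UAS-RFP and the trap by anti-GFP blot. In the RNAi crosses, bleed non-Tubby larvae, first moving any RNAi line kept over TM3 onto TM6B.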